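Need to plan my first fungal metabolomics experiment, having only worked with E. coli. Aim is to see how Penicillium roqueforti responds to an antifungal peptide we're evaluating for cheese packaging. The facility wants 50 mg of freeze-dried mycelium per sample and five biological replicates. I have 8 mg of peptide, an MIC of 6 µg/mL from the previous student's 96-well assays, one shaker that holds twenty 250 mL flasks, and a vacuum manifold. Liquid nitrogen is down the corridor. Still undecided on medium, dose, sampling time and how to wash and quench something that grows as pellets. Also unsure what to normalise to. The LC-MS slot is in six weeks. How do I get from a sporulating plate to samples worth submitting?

Grow the mycelium first, then treat it briefly, so you get enough biomass and compare cultures of the same age. Added at inoculation, some antifungal proteins prevent growth in shaken flasks far below their plate MIC, so studying continuous exposure would need its own titration, to well below MIC/100. Harvest week-old conidia in 0.01% Tween 80, filter through Miracloth, and inoculate 50 mL at 10^6 per mL, at 25 °C and 180 rpm. Use a defined glucose medium, since rich broths clutter LC-MS data.

Spend two weeks on pilots. Find when cultures are still growing and yield about 100 mg dry weight, probably at 48 to 72 hours. Then test 0, 1.5, 3, 6 and 12 µg/mL in duplicate 25 mL cultures (about 1.1 mg of peptide), since the plate MIC may not transfer to pellets. Choose a dose that slows growth with little propidium iodide staining. If none slows growth, test higher and use one time point.

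In week three or four, run treated and vehicle flasks at one and four hours, with five independent spore preparations. That fills your shaker and uses 3 mg at 6 µg/mL, or 6 mg at 12, leaving time for drying.

Bring liquid nitrogen to the bench in a dewar. Vacuum filter each flask, rinse briefly with ice-cold 0.9% saline, and freeze within 30 seconds, practising beforehand. Avoid cold methanol quenching, which can cause leakage. Randomise harvest order, freeze-dry and store at −80 °C.

Normalise to dry weight, and ask the facility for internal standards and pooled quality controls. Submit medium blanks too.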